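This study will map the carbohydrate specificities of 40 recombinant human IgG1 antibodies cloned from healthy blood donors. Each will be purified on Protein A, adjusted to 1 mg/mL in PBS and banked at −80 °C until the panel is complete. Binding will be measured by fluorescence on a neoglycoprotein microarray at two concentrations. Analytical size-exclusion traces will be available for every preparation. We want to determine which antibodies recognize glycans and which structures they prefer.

Specificity calls will require protected samples that pass quality checks on the array. A normal size-exclusion trace is insufficient, because IgG frozen in PBS alone can acquire convincing false binding without an obvious chromatographic change.

Eluates will be neutralized at once, polished by preparative size exclusion and quantified. An unfrozen reference will be profiled promptly. Before banking, each 80 µL of antibody will receive 20 µL of 1 M trehalose, yielding 0.8 mg/mL IgG in 0.2 M trehalose. Aliquots will be frozen rapidly and thawed only once.

An antibody with a known protein target will accompany the panel throughout. Dinitrophenylated albumin and the Kdo trisaccharide will serve as indicators of freezing damage, and highly charged glycosaminoglycans as additional indicators of acid damage. Signals shared with the control, restricted to one linker or explained by charge will be flagged. Antibodies binding only artifact-prone spots will remain unassigned, although some may be true binders. Accepted hits should have support from related glycans and must be confirmed independently.

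Because protection over months is unestablished, banked samples will be compared with their initial profiles.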